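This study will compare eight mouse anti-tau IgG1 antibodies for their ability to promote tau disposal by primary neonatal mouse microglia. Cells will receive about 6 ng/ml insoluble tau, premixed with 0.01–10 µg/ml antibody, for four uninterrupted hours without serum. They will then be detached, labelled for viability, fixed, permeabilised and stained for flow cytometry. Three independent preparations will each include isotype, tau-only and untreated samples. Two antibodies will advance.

**Primary outcome.** Candidates will be ordered by net tau lowering across doses. S will be the mean tau fluorescence of viable single cells minus that of untreated cells, using a non-mouse detector against a distant epitope. Lowering will equal 1 − S(candidate)/S(isotype) within each preparation.

**Rationale.** High fluorescence will not count as success, because a cytometer measures only tau that has escaped degradation. Productive Fcγ receptor engagement can reduce this pool by roughly half, whereas complexes entering without it can accumulate above control. A conventional uptake ranking could therefore advance the poorest clearers.

**Confirmation.** These expectations derive from limited imaging evidence and will be verified on the cytometer. Hits must rebound with an effectorless variant or anti-CD16/CD32, started 1.5 hours beforehand and titrated up to about 3 µg/ml. Bafilomycin A1 will be titrated from one hour beforehand, with and without antibody. Rescue will indicate lysosomal involvement only. Acidic delivery will be checked using pHrodo-labelled antibody with and without tau. Any claim about uptake will also require measuring tau loss from the medium.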